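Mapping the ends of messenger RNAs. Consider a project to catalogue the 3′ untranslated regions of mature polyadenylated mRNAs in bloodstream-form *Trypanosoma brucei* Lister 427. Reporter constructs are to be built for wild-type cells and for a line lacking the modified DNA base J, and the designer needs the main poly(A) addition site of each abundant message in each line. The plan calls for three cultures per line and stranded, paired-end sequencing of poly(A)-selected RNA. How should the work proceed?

Library choice needs special care when such lines are compared for antisense RNA. In bloodstream Lister 427, J loss gives antisense peaks near termination sites that only poly(A) libraries detect, whereas loss of histone variant H4v gives a broad, nearly twofold rise that only rRNA-depleted libraries detect. An antisense study therefore uses both and calculates mutant-to-wild-type ratios within each.

This catalogue, however, concerns only mature polyadenylated mRNA. Every molecule of interest carries a tail, whatever the genotype, and the informative reads are those that cross into it. Poly(A) selection alone is the right preparation.

1. Harvest the three cultures of each line at similar densities. Extract total RNA and treat it with DNase.
2. Select polyadenylated RNA on oligo(dT) beads and prepare stranded libraries, handling both lines in the same batch.
3. Sequence deeply, since only a small fraction of reads will span the junction between a message and its tail.
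4. Remove adapters and collect reads that end in a run of adenosines when oriented in the sense direction. Trim the run and align the remainder to the Lister 427 genome, using the mate to help place it.
5. Record the last aligned base as a candidate addition site. Discard candidates where the genome itself encodes the run, since those reads are not evidence of a tail.
6. Group closely spaced sites and assign each group to the nearest upstream coding sequence on the same strand.
7. For each gene and culture, calculate site usage as the junction reads in one group divided by all junction reads for that gene.
8. Take the group with the highest mean usage as the main site in that line. The untranslated region runs from the stop codon to this position.

Build the catalogue from these six poly(A) libraries and use it to design the reporters.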